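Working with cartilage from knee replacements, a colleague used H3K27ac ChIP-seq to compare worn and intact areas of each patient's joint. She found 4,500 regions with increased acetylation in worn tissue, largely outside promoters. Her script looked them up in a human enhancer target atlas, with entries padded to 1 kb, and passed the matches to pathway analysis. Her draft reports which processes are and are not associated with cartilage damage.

This draft could dismiss a process simply because the atlas lacks its enhancers. Such atlases are patchy, and their links improve enrichment over proximity alone only when unmatched regions are retained. Keep the linked targets for distal matches, and give every other region, including those within 5 kb of a start site, to the gene starting nearest. Remove the padding as well, since original enhancer boundaries usually work better. Repeat the test on all 4,500 regions, adjusting for each gene's assigned sequence length, and treat individual pairings as tentative.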